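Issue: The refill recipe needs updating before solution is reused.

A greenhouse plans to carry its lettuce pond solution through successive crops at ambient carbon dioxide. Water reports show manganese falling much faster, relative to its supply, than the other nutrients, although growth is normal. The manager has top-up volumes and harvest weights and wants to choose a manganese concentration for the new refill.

Likely trap: Matching the refill to the rate of disappearance treats all lost manganese as crop demand. The fraction absent from the plants runs from zero to more than half, and can be large with Mn-EDTA at pH 5.8 while other nutrients add up.

Action: Establish what the crop contains first. Obtain dry weights and manganese analyses for roots, mature leaves and young leaves, instead of supposing that roots store the balance. Sum weight times concentration to get uptake, then divide by total dry weight for the whole-plant concentration. Use this to choose a target:

Refill (mg/L) = target (mg/g) × dry mass grown per liter transpired (g/L)

The last factor is about 3 for this crop, so a target of 0.05 mg/g would require 0.15 mg/L. Retest tissue as reuse continues, and increase manganese only if it shows a need. Lettuce can be adequately supplied even when none is detectable in the pond at harvest.

While awaiting analysis: Regard depletion as the most the crop could have absorbed, and take no set percentage off it.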